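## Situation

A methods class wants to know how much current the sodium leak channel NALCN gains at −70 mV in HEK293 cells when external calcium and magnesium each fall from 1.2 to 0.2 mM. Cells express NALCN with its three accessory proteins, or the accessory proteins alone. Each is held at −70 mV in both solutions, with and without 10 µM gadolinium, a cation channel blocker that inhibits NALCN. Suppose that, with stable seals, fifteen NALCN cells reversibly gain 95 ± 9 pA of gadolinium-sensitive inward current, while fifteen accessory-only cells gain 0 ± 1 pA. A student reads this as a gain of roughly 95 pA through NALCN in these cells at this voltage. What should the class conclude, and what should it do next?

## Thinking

I am looking at a blocker subtraction, which measures a particular channel only if nothing else contributes to the blocked current. Gadolinium is hardly selective, and I know that lowering divalents can open endogenous conductances in HEK293 cells, including TRPM7. That could pass for NALCN, but it should also appear in cells expressing only the accessory proteins. They gain 0 ± 1 pA, so this explanation fails unless NALCN expression induces some other channel, which I have no reason to suspect.

Could the current be going around the pipette? Low divalents can loosen seals and gadolinium can tighten them. However, the seals are stable, the gain reverses, and the control cells go through the same solutions without responding. I can drop that too.

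The subtraction also needs comparable block in both solutions. If calcium competes with gadolinium, lowering calcium might improve the block and enlarge the difference current without any real gain, and cells lacking NALCN would not reveal this. Here I rely on what I know about the channel: 10 µM gadolinium blocks most of its current at ordinary divalent levels, leaving little room for improvement, while external divalents themselves strongly inhibit it. Relief of that inhibition is much the better explanation. A small unblocked fraction would shift the estimate modestly, which the word "roughly" covers.

That leaves the voltage. Even with 10 megohms of series resistance, an extra 95 pA produces only about a millivolt of error, and such a small change in salts barely moves the junction potential. Reduced screening of surface charge might alter gating, but the resulting current would still flow through NALCN. It would matter to a claim about mechanism, and the student has made none.

I am confident that the student's reading is right. The class should conclude that lowering both ions from 1.2 to 0.2 mM adds roughly 95 pA of inward NALCN current in these cells at −70 mV, and write it up as the measured gadolinium-sensitive gain of 95 ± 9 pA. No further experiment is needed.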